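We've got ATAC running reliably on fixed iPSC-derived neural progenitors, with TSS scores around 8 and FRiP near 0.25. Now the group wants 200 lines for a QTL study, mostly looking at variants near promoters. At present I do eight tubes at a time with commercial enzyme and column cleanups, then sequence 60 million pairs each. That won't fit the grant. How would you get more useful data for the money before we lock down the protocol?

I'd improve the signal first, then cut sequencing depth and reaction costs. At a FRiP of 0.25, three quarters of your reads fall outside peaks, and a TSS score of 8 suggests room to improve, most likely through fixation or tagmentation temperature.

1. Pilot the preservation and temperature. On three lines, compare your current fix with 0.1% formaldehyde for 5 minutes and with unfixed cryopreserved cells, using Omni-ATAC at 37 °C for 30 minutes. Also run your current fix at 55 °C, which can raise TSS enrichment in 1% fixed nuclei, though it lowers it in unfixed ones. The gain is uncertain in neural progenitors, and extra mitochondrial reads could cancel the saving. Choose on unique promoter fragments per read sequenced, counting mitochondrial reads in the total, since FRiP can hide the difference. Cryopreservation is my first choice if thaw viability is good, while light fixation suits fragile cells or staggered collections. Keep one temperature for all 200 lines.

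2. Downsample your existing data to 15, 20 and 30 million pairs, and check promoter counts and replicate agreement. I'd budget about 25 million with improved libraries, adjusted for the pilot's mitochondrial fraction. For QTL discovery, more donors generally beat more depth.

3. Shrink the reaction. Try 25,000 nuclei in 25 µl with proportionally less enzyme, checking that complexity holds. Homemade or bulk Tn5 can save more, but at 200 samples it only pays if someone nearby already makes it. Either way, secure and titrate one lot.

4. Move to plates with SPRI beads and unique dual indexes. Stop tagmentation and release the Tn5 before bead cleanup, and retain crosslink reversal for fixed samples. Start with 24 to 48 samples per batch so that lysis timing stays consistent.

5. Sequence everything shallowly first, then remake failures and rebalance the pool for a high-output run. Paired 50 base reads suffice, though longer ones cover more heterozygous sites if the price is similar.

6. Add allele-specific information with RASQUAL or WASP, accounting for mapping bias. Check sample identity against genotypes too, as swaps are common at this scale.

Randomise lines across differentiation and library batches, include a reference line in each, and record progenitor purity, since differentiation can outweigh genotype. If costs remain too high, promoter capture on pooled libraries cuts sequencing further, at the price of probes and most enhancer QTLs.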